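Two surface proteins, CD25 and CD127, together mark mostly conventional helper T cells in blood. In breast tumours, cells with that pair can look regulatory, possibly because they are changing identity. Filing them as conventional makes the two lineages seem to share more clones, so they must be analysed separately.

The OX40-Cre mouse, used to delete genes in certain T cells, also deletes them in epidermis. Skin disease may then be assigned to the wrong cells unless transplantation separates the contributions. Both errors come from assuming that an identifier is exclusive in a place where nobody had established it.

**Worked case**

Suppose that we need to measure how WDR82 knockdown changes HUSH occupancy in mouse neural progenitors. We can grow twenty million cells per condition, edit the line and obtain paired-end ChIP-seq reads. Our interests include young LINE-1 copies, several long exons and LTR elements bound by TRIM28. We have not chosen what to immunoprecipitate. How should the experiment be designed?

Whichever subunit is chosen becomes the working definition of the complex. If it has other affiliations, their binding is counted too. The convenient candidate, MPP8, resembles OX40-Cre in this respect, since it also turns up outside HUSH, notably with TRIM28. Losses at the LTR elements could be understated or even reversed.

In embryonic stem cells, WDR82 loss does raise MPP8 at such genuine targets while HUSH falls. For progenitors this remains a suspicion. Unlike cells, the two pools in a ChIP sample cannot be transplanted apart, so a more selective handle is needed.

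Tag endogenous TASOR, the defining subunit, and profile it alongside MPP8 in control and knockdown cells. Classify control peaks as shared or MPP8-only, then subdivide by TRIM28 occupancy and repeat family. Infer HUSH occupancy from TASOR. Where it falls and MPP8 rises, report HUSH loss with increased independent MPP8 binding.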